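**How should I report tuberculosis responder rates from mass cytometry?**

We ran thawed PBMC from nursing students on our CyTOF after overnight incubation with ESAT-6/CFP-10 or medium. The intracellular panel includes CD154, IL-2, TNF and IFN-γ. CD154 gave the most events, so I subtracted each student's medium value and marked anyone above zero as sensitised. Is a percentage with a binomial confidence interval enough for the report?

**Accepted answer**

Redo the calls first, because that percentage could be far too high. Those plentiful CD154 events may largely be non-specific. They arise during culture, so detecting them with metal tags changes nothing. Subtracting medium leaves both sampling noise and any bystander activation, and noise alone puts about half of true non-responders above zero.

Make a Boolean gate for CD4 cells positive for IFN-γ or TNF or IL-2, which tend to track infection much better. Feed the positive and total counts from both conditions into MIMOSA, or use one-sided Fisher's exact tests with Benjamini–Hochberg adjustment. A student is a responder only if the false discovery rate is 0.01 or less and the stimulated frequency is at least triple the medium frequency. Put your interval on that rate, noting that weak responses get missed.

List CD154-only cells separately as being of unconfirmed specificity. Evidence on them is limited and differs among labs, so test whether they distinguish students with positive and negative interferon-gamma release assays under your own protocol.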